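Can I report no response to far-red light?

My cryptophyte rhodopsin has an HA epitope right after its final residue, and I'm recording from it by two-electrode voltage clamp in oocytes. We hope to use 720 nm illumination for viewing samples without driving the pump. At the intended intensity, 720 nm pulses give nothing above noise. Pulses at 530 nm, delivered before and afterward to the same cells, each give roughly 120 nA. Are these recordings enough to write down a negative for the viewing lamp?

Yes, they are. Report that there was no detectable photocurrent at 720 nm under your conditions.

The time to distrust a negative from a tagged rhodopsin is when the construct has never produced current at all. Even something as short as HA can disable a pump when attached directly to its C terminus. In that situation, you would withhold judgment until you had tried both the untagged protein and a version with an N-terminal targeting leader and the Kir2.1 trafficking signal separating rhodopsin from tag.

Your green pulses settle that question. The same tagged protein, in the same membrane, responds clearly on either side of the far-red pulse. It is functional and at the surface, so you have no reason to make new constructs.

Just do the ordinary analysis. Subtract the dark baseline, average the far-red sweeps for each cell, and show them beside the green responses. State the intensity, pulse duration, holding voltage and noise level, so readers know how small a current you could have detected.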